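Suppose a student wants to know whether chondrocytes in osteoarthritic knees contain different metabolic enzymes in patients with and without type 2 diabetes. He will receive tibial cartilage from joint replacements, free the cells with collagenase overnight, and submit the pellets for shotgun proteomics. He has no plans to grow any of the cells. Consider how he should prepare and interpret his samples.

**1. Why would freshly isolated cells give an unclear answer?**

They stay alive through the digest and respond to it. Relative to cells fixed at the outset, they differ in hundreds of proteins, usually by having more, and carry about a hundred times as much HMOX1, a stress protein. Although the majority of proteins do not clearly move, his profiles would blend the patients' biology with a reaction to isolation.

**2. What should he do at the bench?**

The decisive change is to fix before digesting. He should hold 1.5 g of fragments in 0.1% paraformaldehyde for 2 hours at 4°C and wash them in PBS. Next come 1 hour in 0.1% pronase and an agitated overnight incubation in 0.1% type I collagenase, each at 37°C in high-glucose DMEM containing 10% fetal bovine serum. He then washes the released cells and lyses them in 5% SDS buffer, which gives roughly 7,000 proteins by LC-MS/MS.

Protein loss from fixed cells during digestion is conceivable but unproven. He should therefore avoid calling the copy numbers native, and should verify any important enzyme in undigested cartilage.

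**3. How could he decide whether his original protocol will do?**

He should halve cartilage from three or four patients, fix one portion before digestion and one after, and blot equal numbers of cells for his enzymes and HMOX1.

Matching enzymes, with far less HMOX1 in the portion fixed early, allow him to keep his protocol for those enzymes, though digestion could have affected both portions. If HMOX1 matches too, the fixation may not have worked, and he needs undigested tissue for comparison. A consistent enzyme difference above 1.5-fold does not reveal which portion is distorted. In that event he should fix first and confirm those enzymes in undigested cartilage.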